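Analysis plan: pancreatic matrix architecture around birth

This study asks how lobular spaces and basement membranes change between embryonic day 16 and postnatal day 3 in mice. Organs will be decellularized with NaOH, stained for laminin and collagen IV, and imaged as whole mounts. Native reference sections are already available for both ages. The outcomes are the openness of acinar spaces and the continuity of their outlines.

The usual starting point would be a milder adult protocol. However, immature matrix can collapse even then, and we could mistake that damage for a developmental difference.

We will therefore crosslink intact organs before extraction, using freshly dissolved 5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. This should secure the lobules while permitting cell removal. Because preservation has only been judged qualitatively, each age will include uncrosslinked controls. We will compare ages only after confirming that treated scaffolds resemble native tissue and lack nuclei, cytoplasm and E-cadherin.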